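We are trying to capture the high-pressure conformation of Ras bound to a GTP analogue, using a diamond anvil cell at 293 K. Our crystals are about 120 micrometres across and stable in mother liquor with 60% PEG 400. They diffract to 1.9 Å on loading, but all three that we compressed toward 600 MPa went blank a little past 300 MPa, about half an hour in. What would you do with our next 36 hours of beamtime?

Spend the first night with a fresh crystal sitting near 200 MPa. Ras crystals can tolerate roughly twice your apparent limit after such a pause. The likely reason is that the lattice switches cooperatively only slowly, while an uninterrupted climb creates a disordered mixture of conformers.

Keep your medium, verify that volume is still decreasing linearly at 200 MPa, and allow 12–16 hours there. Mediocre diffraction at this stage is no reason to stop, since it can improve beyond the transition. Then check for pressure drift and advance to 600 MPa, perhaps by 50 MPa every 5–10 minutes, although that rate is only a suggestion. Take data once the pressure and unit cell hold steady.

Confirm the transition from a break in the pressure-volume plot, where the cell may even grow slightly, and compare your model with an ambient structure in 60% PEG 400.

The minimum wait is unknown, and neither creeping through 300 MPa nor resting at the target is an established substitute. If the crystal fails, give another a longer pause or change the holding pressure.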